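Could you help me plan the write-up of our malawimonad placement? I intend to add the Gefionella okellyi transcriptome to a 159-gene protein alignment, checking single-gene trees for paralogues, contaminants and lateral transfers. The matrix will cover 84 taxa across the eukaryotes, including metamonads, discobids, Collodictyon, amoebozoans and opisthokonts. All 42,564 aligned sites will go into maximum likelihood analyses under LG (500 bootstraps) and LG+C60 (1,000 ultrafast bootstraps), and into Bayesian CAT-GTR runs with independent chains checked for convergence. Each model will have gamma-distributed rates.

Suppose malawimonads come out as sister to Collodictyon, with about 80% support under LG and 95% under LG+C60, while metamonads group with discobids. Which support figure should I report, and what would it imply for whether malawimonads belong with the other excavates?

Your two figures measure different things. Ultrafast bootstraps generally run higher than standard ones, so 95% under LG+C60 need not be stronger evidence than 80% under LG. Both describe how consistently the sites favour a grouping under that model, and neither detects systematic error.

That matters because you are keeping every site and taxon. At this depth, the fastest sites have been overwritten repeatedly, and many metamonads and some discobids have long branches, whereas malawimonads are comparatively short-branched. Attraction between the long branches could pull metamonads towards discobids, leaving malawimonads beside Collodictyon by default. The internal branches in question are very short, so even a modest bias across 42,564 sites could decide the result. C60 and CAT-GTR reduce this problem, but do not model compositional shifts between lineages, and your single-gene screening does not address it. With this sampling, it is a serious possibility.

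Before writing up, remove the fastest sites in steps and, separately, the longest-branching taxa, retaining slower metamonads such as Trimastix or Paratrimastix. Track malawimonads plus Collodictyon, malawimonads plus Metamonada, and Metamonada plus Discoba, using Opisthokonta to check that useful signal remains. I would expect Metamonada plus Discoba to weaken, and malawimonads may well join metamonads.

Report both figures, labelled by model and bootstrap type, with LG+C60 as the main likelihood tree if it fits better, and add the CAT-GTR posteriors if the chains converge. Describe the placement as moderately supported and provisional. It would not show that malawimonads are separate from all other excavates unless it survives those removals.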